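Hold one term of a model at the wrong value, and another will shift to make up the difference.

A thin polymer film on a nonstick coating flattens partly by sliding. A fit that forbids sliding explains the speed with a viscosity that can be severalfold too low. An identical film on bare silicon supplies the missing calibration.

In lifetime FRET, protein association shortens a tag's fluorescence. Mutations can also shift the tag's starting lifetime, for unknown reasons, so using the wild-type value misstates association. Each variant needs its own reference. In both fields, a matched measurement has to replace a borrowed number.

**Exercise**

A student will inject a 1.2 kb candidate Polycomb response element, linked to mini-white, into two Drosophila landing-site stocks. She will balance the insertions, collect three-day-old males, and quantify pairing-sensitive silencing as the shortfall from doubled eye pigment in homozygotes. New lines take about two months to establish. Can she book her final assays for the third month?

**Solution**

Her timetable treats doubling as settled, like zero sliding or the wild-type lifetime. Silencing is the only term left to move, so any extra rise from the reporter will shrink it. She could mistake a difference between baselines for an element that works at just one site, and need two more months to find out.

Mini-white alone ranges from about twofold to twelvefold between zygosities, depending on the site, and nobody has established why. She can keep her booking if she injects the empty reporter into both stocks at the outset. She should then assay all eight genotypes together, with 30 to 50 matched heads per extraction, and divide each test heterozygote/homozygote ratio by the control ratio from the same site.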